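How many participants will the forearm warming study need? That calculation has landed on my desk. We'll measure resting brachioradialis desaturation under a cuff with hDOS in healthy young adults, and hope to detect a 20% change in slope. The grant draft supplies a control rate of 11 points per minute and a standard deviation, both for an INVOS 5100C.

I can't use those inputs. The hDOS fall is around half as steep or less, so I'd be planning for an inflated absolute effect. With 2.5 cm spacing and about 4 mm of fat, the matching rate is near 4 points per minute. A 20% change is then 0.8 points per minute, where the draft implies 2.2.

I won't assume the standard deviation transfers either. I'll pilot our own device, probe and muscle, and size the study from that slope and scatter, with a margin for the pilot's uncertainty.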